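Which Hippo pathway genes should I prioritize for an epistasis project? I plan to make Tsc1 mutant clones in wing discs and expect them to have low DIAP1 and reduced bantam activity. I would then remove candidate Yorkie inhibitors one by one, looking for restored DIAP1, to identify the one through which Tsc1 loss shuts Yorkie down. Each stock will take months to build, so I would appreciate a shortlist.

Establish that Yorkie output actually falls before you build any double mutants. Tsc1 loss raises TOR, which lowers DIAP1 and bantam activity in wing discs without detectably changing Yorkie transcriptional reporters. TOR likely acts on DIAP1 after transcription, bypassing Yorkie. Removing a Yorkie inhibitor could then restore DIAP1 simply by increasing its production, and you would mistake that for a pathway connection.

Put fj-lacZ and 2B2C-lacZ separately into your mosaic background, and image each with DIAP1 in the same clones. Alongside them, make Yorkie RNAi clones, matching the clone system, age and temperature. Disregard any reporter that does not decline with RNAi.

Several validated reporters falling in Tsc1 clones would justify your search, with reporter recovery as the endpoint. The expected result, however, is that they fall only with RNAi. That leaves room for a small decline hidden by stable lacZ, but offers no basis for months of Hippo genetics. Hold the shortlist, and if the reporters stay steady, redirect the project toward how DIAP1 protein is lost.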